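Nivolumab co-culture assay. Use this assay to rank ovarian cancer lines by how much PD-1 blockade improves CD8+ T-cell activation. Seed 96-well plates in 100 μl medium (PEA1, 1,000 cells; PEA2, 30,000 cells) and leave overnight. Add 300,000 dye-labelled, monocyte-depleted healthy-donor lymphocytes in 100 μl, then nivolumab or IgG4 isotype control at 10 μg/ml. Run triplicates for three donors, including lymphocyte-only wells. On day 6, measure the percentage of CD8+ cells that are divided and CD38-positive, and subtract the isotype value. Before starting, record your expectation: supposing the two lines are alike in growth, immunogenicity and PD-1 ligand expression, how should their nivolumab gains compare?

If this ranking turned out wrong despite clean controls, I would look first at the seeding. PEA1 starts at 300 lymphocytes per cancer cell and PEA2 at 10. Isotype subtraction removes each line's baseline, and lymphocyte-only wells show background activation, but neither reveals how the nivolumab gain depends on tumour cell number.

Is thirtyfold enough to matter? Nivolumab helps T cells that are both receiving antigen stimulation and being restrained through PD-1. With monocytes depleted, the cancer cells supply most of the alloantigen and ligand. A thousand cells will probably recruit few T cells, leaving little inhibition to release. Equal growth preserves the gap until PEA2 becomes confluent, so any catching up comes after the early priming period. Crowding and medium exhaustion could blunt the PEA2 response, making the size of the difference uncertain, but I see no reason for these effects to cancel.

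I therefore expect unequal gains even from biologically identical lines, most likely a larger gain with PEA2 and one near background with PEA1. That ranking would reflect seeding density. I would test both lines at matched numbers, such as 1,000, 3,000, 10,000 and 30,000 cells, each with its own isotype control, and trust only a ranking that holds across densities giving measurable activation.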